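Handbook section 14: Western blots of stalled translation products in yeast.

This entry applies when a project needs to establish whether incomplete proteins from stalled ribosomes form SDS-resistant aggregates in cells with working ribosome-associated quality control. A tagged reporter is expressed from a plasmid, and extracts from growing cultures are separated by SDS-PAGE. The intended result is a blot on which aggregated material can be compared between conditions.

The usual design puts twelve rare arginine codons after lysine-free GFP, and it under-reports aggregation. Losing the lysines protects the chain from Ltn1 and favours Rqc2's alanine-threonine (CAT) tails, but this GFP accumulates poorly, and plain extracts can show tails with no aggregates. Choosing a carrier that stays abundant without lysines is therefore the central decision. Ordinary reporters suffice if LTN1 can be deleted.

1. Start from an HA-tagged Protein A ZZ domain, because it tolerates lysine removal. Substitute arginine for each lysine, with yeast-preferred codons to prevent unintended stalls. Leave no lysine in the tag or junctions.
2. Append a hammerhead ribozyme and in-frame GFP without an intervening stop. Self-cleavage strands ribosomes on an end lacking poly(A), which would otherwise be translated into lysines.
3. Prepare lysine-containing and lysine-free forms, each with and without a stop before the ribozyme. These four constructs separate the effects of substitution from those of stalling.
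4. Run the two stop controls before anything else. Require similar bands at the carrier's size, because a much fainter lysine-free band signals an unsuitable carrier.
5. Spin lysates for five minutes at about 1,000 g, as aggregates are lost to the pellet at 16,000 g. Boil in SDS and blot the entire gel, since large species can remain in the stack.
6. Record the smear just above monomer size separately from the much slower aggregate smear, because tailing does not prove aggregation. Expect little sharp monomer and little lysine-containing stalled product. Exclude any discrete full-length fusion, which arises from uncleaved message.
7. Demonstrate aggregates in untreated cells before trying to reduce them, and verify their origin by checking that RQC2 deletion abolishes both smears.
8. If only tails appear, combine proteasome inhibition with immunoprecipitation, noting that this perturbs proteostasis.

Support for this design is qualitative. Misfolding of the GFP is unproven, and the roles of carrier and stall trigger have not been separated, so pilot any modification.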